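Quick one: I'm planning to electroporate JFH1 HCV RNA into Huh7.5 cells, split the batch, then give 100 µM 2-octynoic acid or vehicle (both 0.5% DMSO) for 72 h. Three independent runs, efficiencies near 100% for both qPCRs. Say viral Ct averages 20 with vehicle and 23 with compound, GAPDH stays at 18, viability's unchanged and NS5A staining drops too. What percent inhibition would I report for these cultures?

With both PCRs near 100% efficiency, each cycle represents a twofold difference, so you can use ΔΔCt directly. Viral Ct minus GAPDH Ct is 2 for vehicle and 5 for compound, giving a ΔΔCt of 3. The treated cultures therefore contain one eighth as much viral RNA.

Could the electroporation be responsible? It does stress cells and bypass entry, but you split a single batch, so both arms start with the same stress and RNA input, and they receive the same DMSO. Delivery would matter for a claim about viral entry or potency in ordinary infection, but it doesn't alter the comparison within these cultures. Steady GAPDH and viability argue against cell loss, and the lower NS5A staining supports the RNA result.

Calculate ΔΔCt separately for each of the three runs so that you can show the spread. From these averages, report 87.5% inhibition, an eightfold reduction in GAPDH-normalized HCV RNA relative to vehicle, at 100 µM after 72 hours.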